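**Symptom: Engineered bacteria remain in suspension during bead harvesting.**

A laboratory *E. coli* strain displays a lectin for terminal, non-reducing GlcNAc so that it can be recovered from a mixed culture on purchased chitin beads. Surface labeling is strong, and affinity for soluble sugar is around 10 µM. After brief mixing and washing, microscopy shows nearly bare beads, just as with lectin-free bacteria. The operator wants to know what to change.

**Likely cause:** Adhesion counts for this kind of lectin reflect reachable chain ends, however much chitin is present. Long, tightly packed chains may offer too few at any contact site for multiple weak bonds to retain a bacterium. Adding more beads leaves that local shortage unchanged.

**Remedy:** Create new ends by partially digesting the beads before you redesign the strain. Save an untreated portion, and incubate the remainder with mixed endo- and exochitinases. Conditions need optimizing, but a first guess is 0.1–1 mg/mL at pH 6 and 25 °C, with samples withdrawn after 15, 60 and 240 minutes. Rinse well to remove competing GlcNAc and diacetylchitobiose. Use the gentlest treatment that gives selective capture on whole beads.

**Verification:** Assay displaying and lectin-free bacteria separately on treated and untreated beads. Only displaying cells on treated beads should form a dense coat, and the contrast can be almost all or nothing. Free GlcNAc should reduce capture.

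**Limits:** The explanation is inferred from yeast adhesion, so confirm the benefit in bacteria with these controls before harvesting mixed cultures.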